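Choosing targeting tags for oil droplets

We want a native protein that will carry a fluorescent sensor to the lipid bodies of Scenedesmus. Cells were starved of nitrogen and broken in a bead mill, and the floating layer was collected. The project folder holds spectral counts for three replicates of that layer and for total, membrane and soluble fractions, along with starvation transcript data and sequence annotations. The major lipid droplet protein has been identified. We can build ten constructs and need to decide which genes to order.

Choose the carriers mainly by their abundance in the floating layer. A real coat protein can show no enrichment over any control in a crude preparation, so an enrichment filter could remove the best tags.

1. Check that the layer contains intact, stainable droplets and plenty of the major lipid droplet protein. Do not use that protein's ratios to set a cutoff or reject the batch. Contaminants may dilute its share of the layer, while shed coat or leftover droplets may raise its share of the controls, although these explanations are untested.
2. Retain proteins with at least two peptides and detection in every droplet replicate, which removes unreliable identifications.
3. Divide each spectral count by protein length, then by the sum of those quotients in the sample. Average the replicates. This gives an abundance corrected for size and sampling depth.
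4. Divide droplet abundance by abundance in each control separately. Flag absences, since they give no ratio.
5. Admit anything in the top 10% by abundance, with no further condition. Also admit proteins with any one of these features: over tenfold enrichment against any control, detection only in droplets, over fivefold transcript induction, or lipid-related homology.
6. Set aside obvious contaminants, rank by droplet abundance, and order most of the ten genes from the top. Scarce proteins make poor bets even when strongly enriched or induced. Do not demand a hydrophobic anchor, because real droplet proteins can lack one.
7. Break near ties in favor of enrichment against all controls, but reserve a few constructs for abundant, unenriched proteins, especially those resembling coat proteins.
8. Compare each fusion with a neutral lipid stain before building sensors. Expect only a minority to colocalize. Failure in a foreign host may reflect missing partners.

The evidence for this ranking is limited, so adjust the cutoffs as your imaging results arrive.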